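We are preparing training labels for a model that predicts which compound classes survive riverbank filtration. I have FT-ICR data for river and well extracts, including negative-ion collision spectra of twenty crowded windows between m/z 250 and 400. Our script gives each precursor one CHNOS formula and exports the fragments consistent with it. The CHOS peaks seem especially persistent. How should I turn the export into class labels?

Go back to the raw peak lists, because the labels depend on formulas your export cannot challenge. A symmetrical peak with one CHNOS solution may also hold ions containing P, Cl or F. Your persistent CHOS peaks are the first suspects, and the script discards the fragments that would expose them.

1. Recalibrate on CO₂ and H₂O losses, retaining unassigned peaks.
2. Gather negative-mode reference losses with their formulas and classes, including phosphorus and halogen losses.
3. Match every measured, singly charged precursor-minus-product difference within each window, initially at ±0.2 mDa.
4. Separate matches that fit each formula from those that contradict it. Estimate chance matching with decoys and altered tolerances.
5. Withhold precursors with recurring contradictions above chance from training. Reassign them with P, Cl and F, and check higher-resolution spectra or ³⁷Cl at +1.9970 Da, about 32% per chlorine.
6. Label consistent precursors by their proportions of putative classes, giving little weight to CO₂ and H₂O and comparing similar intensities.

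How often such mixing occurs is unknown. Treat poorly fragmenting precursors as untested.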